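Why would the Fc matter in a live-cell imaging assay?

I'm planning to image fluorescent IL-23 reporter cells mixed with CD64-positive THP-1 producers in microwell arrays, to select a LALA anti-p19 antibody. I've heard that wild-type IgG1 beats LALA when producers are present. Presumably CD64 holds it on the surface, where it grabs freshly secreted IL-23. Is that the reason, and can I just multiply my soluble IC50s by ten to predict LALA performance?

The effect is real. In ordinary wells with these producers, wild-type antibody is about 5 to 20 times more potent, although both formats neutralize premixed IL-23 equally. It depends on Fcγ receptor binding: silence the Fc and potency falls, restore it and potency rises.

Your explanation goes further than those facts. CD64 is the best suspect, and surface capture is plausible, but producers swallowing and clearing antibody-bound IL-23 would give the same pattern. A shifted curve cannot distinguish the two.

Don't multiply by ten. That figure compares two formats within co-culture, and either or both may have moved from the soluble value. Your microwells might also change its size.

Titrate matched wild-type and LALA antibodies in the arrays, once with producers and once premixed with conditioned medium. Use the same fluorescent reporter, keep each pair on one plate, add an isotype control and span both plateaus. If the formats differ only when producers are present, select among the LALA antibodies in the co-culture arrays. If they stay together, select with the soluble assay.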